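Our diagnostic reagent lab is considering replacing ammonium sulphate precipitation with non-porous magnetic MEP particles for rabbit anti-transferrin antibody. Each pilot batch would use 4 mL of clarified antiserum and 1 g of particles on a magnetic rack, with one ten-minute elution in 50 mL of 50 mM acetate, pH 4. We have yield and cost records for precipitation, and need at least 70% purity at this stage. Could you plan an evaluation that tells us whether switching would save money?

Settle the elution before you compare costs. Your volumes give 20 mg/mL particles, at which 50 mM acetate leaves more than four-fifths of the captured antibody bound after one step. You could reject the particles over a buffer choice. With 0.5 M acetate, only about a quarter stays behind. Purity slips from over 90% to roughly 75%, which still meets your specification.

1. Load the particles. Mix 1 g with the antiserum in a total of 40 mL of 50 mM Tris-HCl, pH 8, without added salt. Allow ten minutes at room temperature, then give one 30-second wash in that buffer. Save samples of feed, supernatant and wash.
2. Prepare the stronger eluent with roughly 0.42 M acetic acid and 0.08 M sodium acetate, adjusted to pH 4. Stop at 0.5 M, since 1 M sacrifices the purification gained at elution and gives a precipitate on freezing and thawing.
3. Compare both strengths before trying a lower pH, as findings are not uniform across labs. Shake 20 mg of loaded particles in 1 mL of each for ten minutes. Measure eluate pH, purity and antibody. Use an IgG-specific assay so that albumin released by strong acetate isn't credited as yield.
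4. Choose the eluent. Retain 50 mM if recovery is adequate, and otherwise take 0.5 M. Titrating the weak slurry is also worth trying if it reads well above pH 4. If both buffers disappoint, dilute and resuspend thoroughly.
5. Run the pilot. With 0.5 M, use two ten-minute elutions of 50 mL per gram. Together they should release about 90% at the purity of the first.
6. Divide the full batch cost, including serum, particles, labour and any buffer exchange or concentration, by the milligrams of antibody in the finished pool.

Switch if that pool meets your purity limit and costs less per milligram of antibody than the precipitated product.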